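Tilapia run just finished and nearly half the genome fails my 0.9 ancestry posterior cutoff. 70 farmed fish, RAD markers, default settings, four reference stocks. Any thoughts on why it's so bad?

My best bet is that some of your four reference stocks are too similar for RAD markers to tell apart. Farmed tilapia strains often share ancestry, and a segment split 0.5 and 0.45 between two Nile stocks fails your cutoff even though its species is clear. The references may also be admixed themselves, which is common in tilapia.

The quickest check is to see where the probability goes at the failing sites. If it is mostly shared between the same two stocks, sum their posteriors and reapply the cutoff. If most of the genome comes back, merge those stocks and rerun. A PCA, pairwise Fst and ADMIXTURE on references and farmed fish together will show overlapping stocks and mixed reference individuals to drop, and may reveal a missing source. Aim for at least 20 to 30 clean fish per source.

The next suspect is too few informative markers. In that case, confidence will sag in marker gaps and in fish with the most missing data. Call references and study fish together, keep loci typed in roughly 80% of each group, and check you haven't thinned more than your program requires. If depth is low or phasing is shaky, try Ancestry_HMM, which works from read counts without phasing.

Then look at the defaults, which often assume human data. Supply a tilapia linkage map if you can, and either estimate the admixture time or try 5, 10, 20 and 50 generations. Lots of tiny, flickering tracts would point towards settings or phasing. Judge the reruns on simulated crosses made from reference fish left out of training, since higher posteriors needn't mean better calls. That also tells you whether 0.8 would be an adequate cutoff.

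If it stays murky, use ancestry dosages instead of hard calls, or settle for species-level ancestry. Avoid calculating proportions from just the passing half, because that favours whichever stock is easiest to recognise.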